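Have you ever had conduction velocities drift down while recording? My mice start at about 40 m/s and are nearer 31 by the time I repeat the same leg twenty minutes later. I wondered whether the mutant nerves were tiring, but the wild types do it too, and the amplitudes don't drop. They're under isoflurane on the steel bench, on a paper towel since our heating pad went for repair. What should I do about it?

Your mice are almost certainly getting cold. Isoflurane impairs thermoregulation and steel draws heat away. Cooling slows conduction by roughly 1.5 to 2 m/s per degree while preserving or increasing amplitudes.

- Borrow a pad, or put a wrapped gel pack warmed to 37 to 38 °C on polystyrene. Provide warmth from induction through recovery, checking the surface temperature to avoid burns.
- Keep rectal temperature near 37 °C and leg skin at a consistent 32 to 34 °C, adding a lamp cautiously if needed. Log both with each trace.
- Confirm by rewarming one wild type, whose velocity should return toward 40. If it doesn't, check electrode positions and distance.

Repeat the unheated recordings where possible, since even the first readings may be low and smaller mutants cool faster.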